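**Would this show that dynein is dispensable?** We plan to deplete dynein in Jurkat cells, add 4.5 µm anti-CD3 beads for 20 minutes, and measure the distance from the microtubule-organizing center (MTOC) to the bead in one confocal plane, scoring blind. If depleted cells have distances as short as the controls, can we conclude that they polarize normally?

**Best answer.** Your ruler starts at an object that the cell can move. When a marker for the cell surface gets carried inside, it ends up near internal structures whether or not they have travelled toward it.

Your marker is the bead, and Jurkat cells can efficiently engulf anti-CD3 beads of this size. A cell that cannot move its MTOC could therefore still give a short distance, and you would dismiss a motor that matters. A single plane can miss the uptake, so that result would establish only proximity.

To test polarization, use a flat stimulus. Bind mouse anti-CD3 to the cells on ice, settle them on anti-mouse-coated glass for 15 minutes at 37°C, fix, and stain with phalloidin and rabbit anti-tubulin. Take z-stacks of at least 70 cells per condition, counting a cell as polarized only if its MTOC is both centered and at the glass.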